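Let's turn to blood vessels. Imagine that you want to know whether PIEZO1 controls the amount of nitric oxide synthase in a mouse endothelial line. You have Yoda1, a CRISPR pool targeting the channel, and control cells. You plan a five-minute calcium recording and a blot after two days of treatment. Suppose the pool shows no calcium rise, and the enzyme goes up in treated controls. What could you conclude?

A calcium trace comes from ions entering over moments, whereas a band comes from protein made and degraded over days. Losing the first doesn't guarantee losing the second. We know this from MDA-MB-468 breast cancer cells in low serum, where a PIEZO1 knockout pool has no acute response to Yoda1 yet keeps part of its vimentin and E-cadherin protein changes. In megakaryocytes and HK2 kidney cells, though, slow effects fade or vanish with the channel. Different labs see different things, so you have to ask your endothelial cells directly.

You need four groups, run together: control and knockout, each with and without Yoda1. Use your working dose and blot the enzyme at two days. How much of the increase does the knockout remove? That much belongs to PIEZO1.

Leave anything else open, because pools can harbor intact alleles. If you're tempted to say "off-target", first try validated null clones and see whether the increase survives. Until you've run those four groups, write "Yoda1-induced" in your notebook.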